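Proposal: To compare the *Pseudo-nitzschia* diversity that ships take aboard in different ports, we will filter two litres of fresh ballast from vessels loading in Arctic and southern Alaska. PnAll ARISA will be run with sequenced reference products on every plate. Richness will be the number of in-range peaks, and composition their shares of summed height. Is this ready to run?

Review: Most readers will worry about sizing drift between plates, but your reference products cover that.

My concern is that a response to one reagent is your only test of membership. When the surrounding community changes, bystanders can start passing such a test, and the most affected samples look richest. In dog mast cell tumours, software that counts every nucleus stained for proliferation also counts inflammatory cells, making inflamed tumours seem to divide faster.

Your bystander is *Fragilariopsis oceanica*, which is common in cold Arctic water and gives a 190 bp product with PnAll. It would add 50–100% to the richness of a tank holding one or two true species, while lowering every true share. Northern ballast could be ranked as more diverse on that basis alone.

Please add a classification step before starting. Label each calibrated peak as confirmed *Pseudo-nitzschia*, *F. oceanica* or unassigned, since unidentified products may come from other polar genera. Use only confirmed targets for richness and the denominator. Report the other two classes separately, and sequence any unassigned peak that could reorder the ports.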